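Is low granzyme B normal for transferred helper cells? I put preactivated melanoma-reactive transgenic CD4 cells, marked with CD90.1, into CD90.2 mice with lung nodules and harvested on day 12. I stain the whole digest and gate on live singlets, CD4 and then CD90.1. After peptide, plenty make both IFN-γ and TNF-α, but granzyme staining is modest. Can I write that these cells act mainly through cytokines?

Look at CD90.1 against CD4 on all live singlets before writing that. Tumour-bearing lungs can hold numerous donors without CD4, typically richer in granzyme and poorer at making both cytokines. Your hierarchy would miss them, shrinking the count and favouring exactly the profile you describe.

Make CD90.1 the parent gate, judged against a tumour-bearing mouse given no cells. Recalculate everything for that population, then for its CD4-positive and CD4-negative parts. Size those parts without peptide, which can itself lower CD4. Staining alone still won't establish how they control tumours.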